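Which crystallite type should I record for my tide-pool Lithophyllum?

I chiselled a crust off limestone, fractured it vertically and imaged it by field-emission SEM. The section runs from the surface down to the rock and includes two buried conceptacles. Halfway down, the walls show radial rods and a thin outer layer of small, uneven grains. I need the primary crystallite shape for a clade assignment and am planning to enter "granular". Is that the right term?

Hold off, because halfway down is perithallus, where primary crystallites often look granular even in specimens with rhomboidal plates. Score the hypothallus instead. Use the cells against the rock, or the prostrate cells growing over one of your conceptacle roofs. Between adjacent filaments, view the outermost wall layer face-on and look for rhomboids about 0.3–0.4 µm wide. If several cells show them, enter "rhomboidal, hypothallus", regardless of the grains higher up. Evidence is sparse and other labs report varying success, so try the same comparison on a sequenced voucher.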